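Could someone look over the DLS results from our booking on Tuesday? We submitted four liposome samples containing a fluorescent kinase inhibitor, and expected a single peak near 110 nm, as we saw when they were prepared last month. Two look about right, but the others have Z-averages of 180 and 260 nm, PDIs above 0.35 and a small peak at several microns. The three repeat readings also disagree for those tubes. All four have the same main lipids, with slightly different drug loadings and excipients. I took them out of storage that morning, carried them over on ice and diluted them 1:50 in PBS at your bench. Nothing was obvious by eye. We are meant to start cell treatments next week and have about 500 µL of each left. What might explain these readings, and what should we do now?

The two odd samples most likely contain aggregates or drug crystals formed during storage. A few large particles can skew DLS and make repeats disagree while remaining invisible, so don't treat 180 and 260 nm as vesicle sizes.

Check whether those two have the highest loadings, which suggests crystallised inhibitor, or were frozen with little or no sugar, which suggests aggregation or fusion. If they were frozen with sugar, see whether they share a surfactant, since some, such as polysorbate 80, can cause clumping despite sucrose in certain formulations. Dilution into PBS could also cause clumping or precipitation. Dust or bubbles from cold samples are less likely. Fluorescence usually matters only if the drug absorbs at the laser wavelength, commonly 633 nm.

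Rerun all four using 10 µL each, diluted 1:50 in filtered storage buffer and separately in filtered PBS, after five minutes at 25°C. If only PBS gives poor readings, the stocks are probably fine, but test them in culture medium. If both now look good, Tuesday's result was probably handling. If both are poor, examine 5 µL of stock by polarised light microscopy, where bright needles or plates indicate crystals.

I would remake any confirmed failures this week, lowering the loading for crystals, or refrigerating rather than freezing for aggregation. Failing that, spin at about 2,000 g for five minutes and remeasure size and drug content in the supernatant. Check encapsulated drug in all four before treating cells, since normal size doesn't exclude leakage.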